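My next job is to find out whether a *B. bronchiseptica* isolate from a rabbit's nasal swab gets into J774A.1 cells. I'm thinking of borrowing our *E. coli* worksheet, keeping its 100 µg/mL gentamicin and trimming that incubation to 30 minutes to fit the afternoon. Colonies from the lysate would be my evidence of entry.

Those colonies could be bacteria that never entered. Strain S798 seems to need roughly 1 mg/mL for so brief a kill, though that's only anecdote, and its intracellular yield of about 0.01% makes stray survivors count. I can't assume my isolate matches it, so I'll test.

Full inocula go into assay medium without macrophages at 0, 0.1, 0.3 and 1 mg/mL. Thirty minutes later, I wash and plate them whole, expecting growth at zero. I'll adopt the weakest concentration that kills everything, and accept counts only when lactate dehydrogenase release resembles uninfected wells, showing intact membranes.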